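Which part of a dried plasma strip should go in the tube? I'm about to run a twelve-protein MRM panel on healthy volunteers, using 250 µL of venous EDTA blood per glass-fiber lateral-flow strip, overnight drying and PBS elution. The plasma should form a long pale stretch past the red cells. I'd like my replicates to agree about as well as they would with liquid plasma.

Take one 1.5 × 1.7 cm piece spanning about 5 to 20 mm past the red-cell edge, and normalize to total protein. The pale stretch looks even, but its first 5 mm yields nearly twice as much protein per area as your piece will. Replicates cut this way still run high or low across the panel, so measure each eluate's total protein. For proteins that measure well in liquid plasma, correcting for it more than halves the average CV, to roughly the liquid level. Save the raw data and use response × (mean total protein across strips ÷ that strip's total protein).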